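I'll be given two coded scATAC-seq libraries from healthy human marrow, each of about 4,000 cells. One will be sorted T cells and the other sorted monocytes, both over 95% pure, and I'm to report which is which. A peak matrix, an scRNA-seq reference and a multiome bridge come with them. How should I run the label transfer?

I'd be classifying cells from features that mostly go unseen in any one of them, which can make individual calls unreliable. That is probably why marrow labels passed through a bridge can be less accurate with peaks than with gene activity scores.

For that to hurt me, though, my answer would have to depend on individual calls or exact proportions. It depends on a vote among thousands of cells, between two nearly pure and very different populations. Some extra errors would narrow the margin without reversing it.

I'll use the supplied peaks, run ordinary bridge integration, and report the library with the larger share of T cell calls as the T cells.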